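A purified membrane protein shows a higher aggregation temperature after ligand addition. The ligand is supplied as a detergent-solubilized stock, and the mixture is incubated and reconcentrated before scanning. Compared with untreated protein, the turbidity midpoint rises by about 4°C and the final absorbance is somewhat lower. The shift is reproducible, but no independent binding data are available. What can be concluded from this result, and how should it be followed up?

The treated sample aggregates later, but that doesn't yet demonstrate binding. The likeliest alternative is extra detergent, introduced with the ligand and retained during reconcentration, which can delay aggregation and reduce turbidity. Protein loss during handling could also produce both changes.

I would follow up in this order:

- Process ligand and matching detergent-only samples identically, then match final protein and detergent concentrations. Matching just their ratio isn't enough, since concentrating both together can itself shift the midpoint. If both samples shift equally, the ligand isn't responsible.
- Titrate ligand at constant detergent, ideally without reconcentrating, alongside an inactive analogue. A specific, dose-dependent shift supports binding.
- Check unfolding by nanoDSF or CD, since turbidity only reports aggregation.
- Confirm binding by ITC, MST or a radioligand assay in matched detergent, because the shift alone cannot give an affinity.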